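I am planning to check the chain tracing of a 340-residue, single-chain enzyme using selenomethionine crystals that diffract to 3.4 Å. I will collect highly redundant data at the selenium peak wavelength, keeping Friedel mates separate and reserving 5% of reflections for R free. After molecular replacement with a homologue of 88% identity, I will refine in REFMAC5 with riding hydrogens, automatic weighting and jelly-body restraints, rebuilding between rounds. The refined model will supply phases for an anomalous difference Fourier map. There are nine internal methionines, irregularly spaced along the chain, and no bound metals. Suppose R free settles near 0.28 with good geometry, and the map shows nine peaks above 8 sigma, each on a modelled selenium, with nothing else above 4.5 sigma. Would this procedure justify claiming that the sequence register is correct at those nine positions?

At 3.4 Å, an R free of 0.28 and good geometry can coexist with a stretch built out of register, particularly when restraints hold the model near its starting structure. Your claim therefore rests on the anomalous peaks, and on whether the model could have put them there itself.

The phases do come from a model containing selenium at those positions. In an ordinary electron density map, that could make a misplaced atom reappear. Here, however, the coefficients are the measured differences between Friedel mates, and the refinement you describe does not use an anomalous target. A wrongly placed selenium perturbs the phases slightly but cannot organise those differences into a strong peak at its own position. Imperfect phases mainly weaken the true peaks. Riding hydrogens, automatic weighting and jelly-body restraints do not change this. A misplaced methionine should leave a modelled selenium without a peak and an unexplained peak nearby, and you would have neither.

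Could the peaks belong to something else? There are no bound metals, and sulfur scatters far too weakly at this wavelength to rival selenium. Noise is equally unconvincing, with redundant data and a gap between 4.5 and 8 sigma. Radiation damage or incomplete substitution would weaken sites, yet all nine are present.

The remaining issue is whether each peak has been assigned to the right methionine. A flexible side chain can occasionally reach the same spot from a slightly misplaced backbone. But the irregular spacing prevents a shifted sequence from matching the whole set, and a homologue of 88% identity leaves little ambiguity about the fold or alignment. A strained local fit that also preserves good geometry is a small residual risk.

Yes, I would make the claim with high confidence, using the procedure as planned. Report the peak heights and state that the register is confirmed at the nine methionines. That wording properly leaves the intervening loops and the termini, where a local slip could escape these markers, to be judged on their own density.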